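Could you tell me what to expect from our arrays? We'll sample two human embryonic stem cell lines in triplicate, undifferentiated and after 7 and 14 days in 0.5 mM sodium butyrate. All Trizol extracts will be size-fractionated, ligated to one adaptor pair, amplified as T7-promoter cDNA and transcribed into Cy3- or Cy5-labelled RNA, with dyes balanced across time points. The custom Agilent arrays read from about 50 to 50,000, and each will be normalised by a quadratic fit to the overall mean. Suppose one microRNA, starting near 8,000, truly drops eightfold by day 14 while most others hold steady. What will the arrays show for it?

Your microRNA's level is fixed once Trizol lyses the cells, and a few minutes of harvesting is short beside the lifetime of most microRNAs. It then meets ligase, polymerases and a probe, any of which might favour or neglect its sequence. Could that invent or erase a change? It has the same sequence and adaptors on day 0 and day 14, so those preferences largely cancel in the ratio. They would need to differ severalfold between time points to overturn this result, which is unlikely with uniform processing and balanced dyes.

On the array, it starts well below saturation and ends about twentyfold above the floor. A cross-hybridising relative could soften the drop: an extra 300 units at both times would give about sixfold. Normalisation could absorb a global decline, but with most microRNAs steady, this one will barely move the fit.

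You should see it fall from about 8,000 to roughly 1,000 by day 14, a log2 change near −3, perhaps slightly compressed, in both dye orientations and in each line where the drop occurs. Most other microRNAs should stay flat. Day 7 will probably be intermediate, although the endpoint alone doesn't fix that.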